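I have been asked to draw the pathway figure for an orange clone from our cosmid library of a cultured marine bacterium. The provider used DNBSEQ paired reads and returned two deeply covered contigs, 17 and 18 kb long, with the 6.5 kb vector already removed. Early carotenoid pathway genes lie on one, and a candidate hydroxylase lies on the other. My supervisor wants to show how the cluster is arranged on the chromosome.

Before drawing a continuous line, I need evidence that these pieces were neighbors. Even DNA from a pure culture can yield a cosmid containing two distant fragments, each followed by a full vector copy. Short reads would merge those copies, and the provider's cleanup would conceal them. Size settles nothing, as 41.5 and 48 kb are both packageable.

I will request long reads covering each backbone from flank to flank, assemble the circle with vector included, and check its predicted digest. Until then, my figure gets two separate panels, labeled as having unknown chromosomal linkage.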